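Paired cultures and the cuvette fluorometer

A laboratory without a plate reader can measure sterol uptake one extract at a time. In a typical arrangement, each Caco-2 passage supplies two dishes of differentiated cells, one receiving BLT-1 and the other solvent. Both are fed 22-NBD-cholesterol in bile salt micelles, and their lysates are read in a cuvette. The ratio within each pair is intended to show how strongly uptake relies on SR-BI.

Pairing reduces noise, but cannot recover receptor activity that the tracer fails to register. Anticipate treated-to-solvent ratios near 1 with NBD and below 0.4 with 21-methylpyrenyl-cholesterol. Before adding passages, therefore, run pairs with each probe, reading NBD at 470/530 nm and pyrene at 330/400 nm, and adopt the tracer that responds. Experience differs across laboratories, so confirm both ratios locally.

Treat NBD as passive only after carrier, ezetimibe and knockdown controls. Both high ezetimibe concentrations in Caco-2 cells and genetic loss of SR-BI in mouse macrophages can diminish its uptake.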